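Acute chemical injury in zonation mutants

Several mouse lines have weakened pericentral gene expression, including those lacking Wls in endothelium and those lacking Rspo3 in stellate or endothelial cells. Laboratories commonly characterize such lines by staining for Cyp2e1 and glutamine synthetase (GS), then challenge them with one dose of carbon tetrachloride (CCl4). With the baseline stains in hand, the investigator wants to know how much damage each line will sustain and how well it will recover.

Because Cyp2e1 activates CCl4, it seems reasonable to predict damage from the stained area. That prediction is unreliable. Endothelial Wls mutants keep a few Cyp2e1-positive layers yet can show no detectable injury. Stellate cell Rspo3 mutants also have a narrowed band, but still develop necrosis, with sparing mainly in the midzone. Endothelial Rspo3 mutants have altered GS with unchanged Cyp2e1 and injury.

Therefore, measure ALT/AST and necrosis in every line, beside identically dosed controls and vehicle-treated animals of the same genotype. Include a bleed before day 2 in a small pilot, because the Wls evidence is thin and does not exclude slight, early damage. Protection should not be presumed for other doses, repeated dosing, other toxicants or surgery.

Recovery can be studied only where there was damage. For Wls, this means postponing the deletion until after the challenge.

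1. Choose an inducible line such as Cdh5-CreERT2;Wls(f/f), which reaches dosing day with normal zonation. It tests sinusoidal and central vein Wnt sources together.
2. Administer CCl4 on day 0, and follow it with tamoxifen once daily for three days.
3. Handle Cre-only mice in the same way, and keep groups of each genotype that receive no CCl4.
4. Establish that ALT/AST rise comparably on day 2, and corroborate this with histology and perivenous F4/80-positive infiltrates on days 3–5. Without an equal start, later differences mix susceptibility with repair.
5. Quantify the GS, Cyp2e1 and E-cadherin domains near days 5, 7 and 15.

Read each stain against that genotype's baseline, since deletion and cell death can both erase pericentral markers. Controls look almost normal after a week, following a temporary spread of E-cadherin on days 2–5. In Wls mutants, expect E-cadherin to remain beside the vein on day 15, with scarcely any GS and only a narrow Cyp2e1 zone.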